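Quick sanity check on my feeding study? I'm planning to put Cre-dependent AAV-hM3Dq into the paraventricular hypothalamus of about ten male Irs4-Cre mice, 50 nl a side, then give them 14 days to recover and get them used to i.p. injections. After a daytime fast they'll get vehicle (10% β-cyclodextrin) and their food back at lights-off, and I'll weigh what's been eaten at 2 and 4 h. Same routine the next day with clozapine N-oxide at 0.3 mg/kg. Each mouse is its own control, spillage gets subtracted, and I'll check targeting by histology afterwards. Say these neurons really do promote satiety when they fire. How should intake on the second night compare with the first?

Activating hM3Dq depolarises neurons through Gq signalling. CNO acts within roughly 15 to 30 minutes and its effects last for hours, covering both weighings. Fourteen days is generally enough for functional expression, and a daytime fast provides a high feeding baseline against which suppression can show.

The vehicle deserves a look because cyclodextrins bind both drugs and cholesterol. Drug binding would have to persist for hours to hide the response, whereas these complexes dissociate quickly on dilution. Native β-cyclodextrin can injure the kidneys when injected, which could reduce appetite, but it dissolves to only about 2% in water. A clear 10% solution therefore implies a derivative such as hydroxypropyl-β-cyclodextrin, which is well tolerated and is the form to use on both nights.

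CNO also converts partly to clozapine, which could reduce eating through sedation. At 0.3 mg/kg, however, the small fraction converted is unlikely to sedate a hungry mouse appreciably. Giving CNO to mice lacking the receptor would confirm this.

Finally, the handling itself could carry over, since CNO always comes second. Mice eat relatively little by day and have the whole first night to compensate, while habituation limits injection stress. Any remaining hunger or learned anticipation would tend to raise intake slightly on the second night, so it would not mimic satiety and is unlikely to cancel it.

If these neurons promote satiety, correctly targeted mice should eat less on the second night than on the first. The proportional reduction will probably be clearest at 2 hours, with cumulative intake still lower at 4 hours.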